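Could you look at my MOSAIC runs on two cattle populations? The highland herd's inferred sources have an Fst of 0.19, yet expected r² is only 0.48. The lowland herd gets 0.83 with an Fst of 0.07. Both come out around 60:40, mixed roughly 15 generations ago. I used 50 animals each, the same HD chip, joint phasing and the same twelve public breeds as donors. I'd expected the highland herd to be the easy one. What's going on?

My best bet is that your twelve donor breeds distinguish the lowland sources well and the highland sources poorly. The Fst describes how different the reconstructed sources are from each other, but MOSAIC assigns segments by which donors they copy. Two very divergent sources can still be hard to paint if both copy the same breeds, as can happen when a local lineage is missing from public panels. Your matching dates, proportions and sample sizes remove most other explanations.

You can check this in the existing output. Compare the copying matrices (Mu), the Fst between each source and each donor, and Rst, which summarises how differently the donors relate to the two sources. I'd expect distinct, close donors for each lowland source, but overlapping copying profiles, lower Rst and at least one source without a close donor in the highland herd. Treat the 0.19 as rough, since it rests on uncertain assignments.

If so, add donors related to the poorly matched source, ideally 20 to 30 animals per breed. A PCA with a wider panel covering regional breeds, indicine cattle, and African and European taurine cattle will suggest candidates, and WIDDE is a good place to find genotypes. Stick to HD data if possible, because merging with 50K discards most of your markers. Then rephase together and rerun.

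If both sources already have close, distinct donors, check phasing next, since joint phasing can still serve an underrepresented lineage badly. Ancestry swapping between an animal's haplotypes while their sum stays steady is the sign, and pedigree information and MOSAIC's rephasing should help. After that, try a few fresh starts, drop close relatives and fit three sources, in case the model has settled on a poor split.

If no better donors exist, try ELAI, which can learn an unsampled source from the admixed animals. Carry ancestry dosages into downstream analyses, as hard tract calls at 0.48 will be unreliable.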